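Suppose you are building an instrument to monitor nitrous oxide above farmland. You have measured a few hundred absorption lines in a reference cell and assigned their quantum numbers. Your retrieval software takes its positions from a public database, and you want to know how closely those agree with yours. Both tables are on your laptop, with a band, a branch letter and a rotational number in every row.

You will be tempted to join on those columns. But even respected databases can attach wrong branch letters to many otherwise correct lines. At J = 30, that could fake a discrepancy of about 25 cm⁻¹. Whether this gas is affected is something you must measure.

So first find each database line in its parent list, using only lower-state assignment, wavenumber and intensity. Count the conflicting upper labels. For each conflict, add the wavenumber to the lower energy, and see which trusted level, at J″ − 1, J″ or J″ + 1, lies there. Repair branch and parity accordingly, and join afterwards.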